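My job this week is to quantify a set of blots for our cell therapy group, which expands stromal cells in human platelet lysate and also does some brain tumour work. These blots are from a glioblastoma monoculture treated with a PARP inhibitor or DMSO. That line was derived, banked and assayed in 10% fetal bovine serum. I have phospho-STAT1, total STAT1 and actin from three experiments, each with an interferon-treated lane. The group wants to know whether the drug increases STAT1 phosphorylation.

I would question the DMSO lanes if these tumour cells had grown in platelet lysate, because it can raise phospho-STAT1 without any drug. Here the lysate feeds only the stromal cultures. The glioblastoma line has always been in bovine serum, so I need no medium comparison and can quantify normally. Using unsaturated exposures, I will subtract background, divide phospho-STAT1 by total STAT1, and compare drug with DMSO within each blot. I will also check both signals against actin, since total STAT1 can rise, and confirm that the interferon lane responded.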